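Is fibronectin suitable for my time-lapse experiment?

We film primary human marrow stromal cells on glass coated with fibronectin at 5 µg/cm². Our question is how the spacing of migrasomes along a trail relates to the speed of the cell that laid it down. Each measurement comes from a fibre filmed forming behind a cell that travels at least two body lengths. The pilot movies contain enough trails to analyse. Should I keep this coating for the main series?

Best answer: Yes, keep fibronectin.

The choice needs rethinking when the goal is the highest total number of migrasomes per cell. Stationary stromal cells also make them as their edges withdraw, so selecting a surface for migration can sacrifice yield. For that goal, poly-L-lysine would be the first coating to try.

However, every measurement of yours comes from a trail that you watched a travelling cell leave. Production by stationary cells does not enter your analysis, and increasing it would add no usable trails. You need a matrix that supports crawling, and your pilot shows that you have one.

Go ahead at the same coating density, and seed thinly enough to assign each trail to one cell. Keep the medium, frame interval and time since plating constant. For each trail, measure the distances between migrasomes and the speed of the cell over that stretch. Verify some of the structures with a marker such as TSPAN4, then check whether the relationship between speed and spacing holds across independent experiments.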